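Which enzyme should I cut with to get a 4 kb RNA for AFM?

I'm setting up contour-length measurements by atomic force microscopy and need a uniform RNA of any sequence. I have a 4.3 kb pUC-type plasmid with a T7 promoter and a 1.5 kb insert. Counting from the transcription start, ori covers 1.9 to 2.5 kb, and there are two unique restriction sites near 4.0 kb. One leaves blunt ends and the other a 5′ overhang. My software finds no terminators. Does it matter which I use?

Either kind of end is fine, but both sites make the polymerase cross the origin. A pUC origin can stop roughly half of passing T7 polymerases even when a motif search finds nothing. You could end up imaging a mixture of 4 kb RNA and molecules a little over half that long. Thorough digestion or PCR of the same stretch leaves the responsible sequence in place.

Here is what I would do.

1. Treat the distance from the transcription start to the origin's near edge, 1.9 kb, as your maximum length. If a shorter RNA would serve, end the template before that edge with a cut or reverse primer.
2. For 4.0 kb, clone at least 2.1 kb more DNA between promoter and origin, and cut at 4.0 kb in the new construct. Since any sequence will do, it may be quicker to amplify 4.0 kb of origin-free DNA with a T7 promoter on the forward primer.
3. Confirm that the finished template has only one T7 promoter.
4. Run a small, DNase-treated reaction on a denaturing gel before imaging, because the new DNA may have stops too.

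The exact stopping point is not established, and efficiency may vary with conditions or origin variant. Crossing in the opposite direction needs its own test. To check your present plasmid, look for a band between 1.9 and 2.5 kb. An origin stop should lengthen by the size of any DNA inserted between it and the promoter, but stay put when you move the cut farther downstream.

Short RNA stains less per molecule, so divide each band's intensity by its length. With S for the short band and F for the full-length band, the stopped fraction is p = S/(S + F). If you cannot rebuild, gel-purify the 4 kb band and budget for losing about half the molecules, plus recovery losses.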